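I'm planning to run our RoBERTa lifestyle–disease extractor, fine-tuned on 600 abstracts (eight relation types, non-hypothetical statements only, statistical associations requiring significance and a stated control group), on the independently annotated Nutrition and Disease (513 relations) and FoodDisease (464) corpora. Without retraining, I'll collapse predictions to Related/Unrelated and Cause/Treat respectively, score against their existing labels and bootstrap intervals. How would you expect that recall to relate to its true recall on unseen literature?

Recall is the fraction of labelled positives you recover, so my first question is whether their positives are the same kind of thing as yours. Your model was taught to reject hypothetical statements, and associations lacking significance or a stated control group. Independent annotators marking Related, Cause or Treat had no reason to adopt those rules. A sentence like "green tea may protect against diabetes" could well be positive for them, and your model would be charged a miss for correctly ignoring it.

Would that happen often enough to matter? Hedged claims and bare associations are common in nutrition abstracts, so probably yes. As a rough illustration, if a quarter of their positives fall outside your definition and the model rejects them, a true recall of 75% reads as about 56%. Sampling uncertainty with around 500 relations is only roughly four or five points either way, and bootstrapping won't reveal the bias because every resample uses the same labels.

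Collapsing the classes pushes the other way by forgiving some confusions between types, and their sentences may be easier than general literature. Neither recovers the excluded statements, though. I'd have someone relabel a random sample of their positives under your guidelines, blind to the predictions, then report recall on the eligible subset alongside the raw score.

I'd expect the raw figure to understate recall for the relations you built it to extract, possibly substantially.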